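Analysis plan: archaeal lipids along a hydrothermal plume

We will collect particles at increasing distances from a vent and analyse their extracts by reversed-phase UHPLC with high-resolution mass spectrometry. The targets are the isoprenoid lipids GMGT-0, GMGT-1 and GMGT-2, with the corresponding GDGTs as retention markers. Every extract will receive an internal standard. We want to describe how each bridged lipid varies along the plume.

We will place each GMGT search window a few minutes before the corresponding GDGT, which is the usual reversed-phase order for isoprenoid tetraethers. That order misleads when it is extended to the branched lipid brGMGT-1a, which on one such method elutes just after brGDGT-1a. All of our targets are isoprenoid, so the standard windows apply.

Peaks will be assigned by our routine criteria, integrated, and normalised to the internal standard and filtered volume. We will then plot each GMGT separately against distance from the vent.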